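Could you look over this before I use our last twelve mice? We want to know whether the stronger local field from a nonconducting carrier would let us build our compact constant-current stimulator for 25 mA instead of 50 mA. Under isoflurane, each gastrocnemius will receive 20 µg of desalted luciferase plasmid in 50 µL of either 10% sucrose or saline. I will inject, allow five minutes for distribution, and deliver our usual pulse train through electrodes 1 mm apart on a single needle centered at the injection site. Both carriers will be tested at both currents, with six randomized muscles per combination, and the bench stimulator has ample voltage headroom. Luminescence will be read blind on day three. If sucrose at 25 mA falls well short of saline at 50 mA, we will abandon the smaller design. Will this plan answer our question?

At a fixed current, the local field varies inversely with conductivity, so sucrose has to roughly halve the conductivity around your electrodes for 25 mA to match saline at 50 mA. In the syringe it does far better than that, and 20 µg of desalted DNA brings only about a millimolar concentration of counterions. Your voltage headroom removes the worry that the stimulator will fail to deliver the current. Randomization and blind reading cover the main biases, and six muscles per combination should reveal a large shortfall, though not a subtle one.

But what will surround the electrodes after five minutes? Small ions diffuse nearly a millimeter in that time. If your 50 µL stayed as a sphere, its radius would be about 2.3 mm and its center could remain low in salt. An injection that large in a mouse gastrocnemius, however, spreads between fiber bundles in layers a fraction of a millimeter thick, which ions cross in seconds to tens of seconds. Meanwhile, fluid drains away from the needle and circulating blood keeps supplying salt. The plasmid diffuses far more slowly and is distributed mostly by the injection itself, so it gains comparatively little from the wait.

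I cannot say exactly how much of the conductivity difference would remain, but it could easily be less than the factor of two you need. Sucrose at 25 mA would then behave much like saline at 25 mA, and you would abandon a design that might work with prompt pulsing. Your other groups would show that the carrier made little difference without telling you why, and no mice would be left to find out.

I would keep the four groups but drop the wait, having the electrodes in place and pulsing within about five seconds of injection for both carriers. Record the voltage during each train, so you know whether sucrose actually raised the resistance. With that timing, a large shortfall would be a reasonable basis for giving up the smaller stimulator.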